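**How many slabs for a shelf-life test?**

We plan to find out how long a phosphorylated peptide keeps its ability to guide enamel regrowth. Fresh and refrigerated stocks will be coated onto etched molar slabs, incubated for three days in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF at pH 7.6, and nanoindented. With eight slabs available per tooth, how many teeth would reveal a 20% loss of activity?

**Best answer**

Your calculation depends on a growth step that is being forced with abundant reactants. Past some level, extra supply tends to feed a competing process, and useful output drops. Bacterial geneticists meet this when excess donor cells mate with recipients so often that they kill them, leaving fewer edited cells.

Your excess is supersaturation, and the competitor is probably spontaneous precipitation. This buffer can leave disordered mineral even on a capable coating, despite the fluoride. Fresh and spoiled peptide would then look alike with any number of teeth, so you might overstate shelf life or reject the peptide altogether.

Establish a working signal before counting replicates. Pilot fresh peptide, unmodified peptide and uncoated slabs in artificial saliva of recorded composition, replaced daily, and sample at three and six days. By six, a capable coating should show aligned rods in cross-section and regain most of the lost hardness, while controls regain little. Take the effect size and between-tooth variation for your power calculation from that pilot.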